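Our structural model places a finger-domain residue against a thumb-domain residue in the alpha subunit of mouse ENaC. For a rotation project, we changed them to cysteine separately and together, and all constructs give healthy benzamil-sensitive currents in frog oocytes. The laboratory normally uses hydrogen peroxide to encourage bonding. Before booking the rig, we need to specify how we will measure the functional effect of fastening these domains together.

Perfuse 1 µM copper sulfate for about 40 seconds, testing wild type first, then each single mutant and the double. Only one pair underpins this recipe, so confirm that the controls hold steady. If they do, report the double mutant's fractional current loss, requiring persistence after rinsing and recovery with 10 mM DTT for one minute.

Treat peroxide as a secondary measurement on separate cells. It can suppress much of the current through one unpartnered cysteine, and DTT will not restore it. A comparison against wild type alone could therefore exaggerate what fastening the domains does.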